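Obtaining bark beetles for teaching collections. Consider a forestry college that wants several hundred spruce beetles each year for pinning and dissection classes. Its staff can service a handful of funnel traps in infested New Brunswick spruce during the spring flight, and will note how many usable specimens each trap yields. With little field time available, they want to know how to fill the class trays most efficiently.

A lure's regional name does not guarantee the best regional catch. In infested New Brunswick spruce, the commercial Atlantic lure collects only a fraction of the spruce beetles taken by MCOL, seudenol and spruce terpenes. The latter blend yields several times as many and removes far fewer of the predator *Thanasimus dubius*. Its success may come from resembling the pheromone of eastern populations, or from synergy or dose effects that would operate anywhere. These explanations remain unconfirmed.

Each trap requires racemic MCOL and racemic seudenol, released at 2 to 4 mg per day apiece, and terpenes at 120 to 130 mg per day, all at 25°C. Frontalin is omitted. Specimens must be identified before labelling, because eastern larch beetle can account for about a quarter of the *Dendroctonus*.

Collectors in other regions should compare baits in about ten randomized blocks, with traps at least 15 m apart, and retain their commercial lure unless it is consistently beaten. A college collecting in infested New Brunswick stands should adopt the blend as its standard.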